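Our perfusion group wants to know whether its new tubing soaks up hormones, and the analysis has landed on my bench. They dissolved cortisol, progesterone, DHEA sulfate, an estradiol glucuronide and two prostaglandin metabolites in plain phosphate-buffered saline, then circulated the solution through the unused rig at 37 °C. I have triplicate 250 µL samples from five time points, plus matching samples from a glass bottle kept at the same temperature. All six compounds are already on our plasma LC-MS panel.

The analyte list makes me think of plasma preparation, where I would give the samples 15 minutes with proteinase K and calcium before precipitating with zinc sulfate and methanol. That is worthwhile when compounds are bound to proteins and risk being thrown away with the pellet. This rig, however, has only ever held standards in saline. There are no carrier proteins to digest or precipitate, so ordinary solid-phase extraction to remove the salt is enough.

1. I'll bring the samples to room temperature, add internal standards directly to the collection vials, and mix well.
2. I'll prepare calibrators and blanks in the same saline and process them alongside the samples.
3. I'll condition 10 mg HLB wells with 500 µL of methanol and then 500 µL of water. HLB suits the whole list, whereas a strong anion exchanger might not release the sulfate.
4. I'll load each sample slowly, without further pretreatment.
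5. I'll rinse each well with 500 µL of water and then the same volume of 5% acetonitrile.
6. I'll collect the analytes in 500 µL of acetonitrile, dry them under nitrogen, and reconstitute them in our normal injection solvent.
7. I'll inject in random order, so that instrument drift cannot resemble a time trend.
8. To check the extraction, I'll spike saline at three levels and add equal amounts to blank extracts. Recovery is 100 × (raw area when spiked before extraction)/(raw area when spiked afterwards). The whole sample is loaded, so no transfer correction applies.
9. For each compound and time, I'll report the percentage remaining as 100 × (rig concentration)/(bottle concentration), with the spread of the triplicates.

The bottle accounts for breakdown in warm buffer. If a compound declines faster in the rig, uptake by the tubing or fittings is the likely explanation.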